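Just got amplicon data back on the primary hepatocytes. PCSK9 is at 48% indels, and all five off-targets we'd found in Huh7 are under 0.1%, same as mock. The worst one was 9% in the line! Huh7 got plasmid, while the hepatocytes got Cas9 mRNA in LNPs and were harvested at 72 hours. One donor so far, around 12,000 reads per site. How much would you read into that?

I'd believe that editing at those five sites is much lower in this preparation, but I wouldn't call the guide clean yet. The drop is plausible because plasmid expresses Cas9 for days, whereas mRNA gives a short pulse that favors the intended target. Chromatin and repair differences may contribute, and 48% at PCSK9 shows that delivery worked. However, cell line screens can miss sites, and Huh7's top five may not be the most susceptible in your hepatocytes.

At 12,000 reads, 0.1% is only 12 reads, so report those five sites as not detected above mock and others as untested. To make a stronger claim, I would do the following:

1. Broaden discovery with CHANGE-seq or a similar assay plus variant-aware prediction. Deep sequence both sets of candidates in your edited and mock hepatocyte DNA, keeping predicted sites even if they were negative in Huh7.
2. Repeat in two more donors and include a saturating LNP dose, since off-targets may emerge as you push beyond 48%.
3. Add a day seven harvest if the cultures hold up, because indels can accumulate slowly in nondividing cells.
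4. Use at least 100 ng DNA and 50,000 to 100,000 reads per site, ideally with UMIs. Diluting your edited Huh7 DNA into mock DNA gives a cheap sensitivity check.

If you want to know why the 9% site disappeared, give Huh7 the same LNPs and compare with plasmid at similar PCSK9 editing. If it disappears there too, delivery is the main explanation.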